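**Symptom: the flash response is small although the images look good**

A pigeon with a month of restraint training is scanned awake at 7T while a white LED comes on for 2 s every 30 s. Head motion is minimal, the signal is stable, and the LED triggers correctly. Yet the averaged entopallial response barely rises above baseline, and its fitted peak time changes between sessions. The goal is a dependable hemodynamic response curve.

**Likely cause:** The bird is dozing with its eyes shut. Extra runs prolong the monotony, and rejecting sleepy trials may leave little to average.

**Remedy:** Make every flash worth staying awake for.

1. Obtain ethical approval to remove water the night before, and return it after scanning.
2. Secure the implanted pedestal with the lower jaw free. Put a cup at the beak tip, served by filling and draining pumps, and confirm drinking. Rigid fixation keeps the resulting head motion negligible.
3. Present about 0.2 ml for 1 s within every 2 s flash, unconditionally, followed by 28 s of darkness. Collect five runs of 30 trials.
4. Log drinking with a piezoelectric jaw sensor, subtracting a nearby reference sensor to remove scanner interference.

**Measure again:** Use single-shot fast spin-echo, which tolerates skull air cavities, with a 2 s repetition time and an effective echo time near 42 ms. Place saturation bands over the eyes and mask them before motion correction.

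Locate the responsive entopallium with run one alone. Detrend its signal from the other runs, convert trials to percent change from the preceding 2 s, and average. Fit the stimulus boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Initialize α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, bounding the poorly determined undershoot with pilot data.

**Confirm the repair:** As a provisional guide, expect a peak around 1% near 5 s, with a half-maximum width of 4–6 s. If it fades, inspect the drinking trace and check for sleep or satiety. The gain from water is unquantified, so check it against your earlier sessions.

The curve represents light plus water, which regression cannot separate. For a purely visual estimate, keep the rewards and insert light-only and water-only probes with eye monitoring.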